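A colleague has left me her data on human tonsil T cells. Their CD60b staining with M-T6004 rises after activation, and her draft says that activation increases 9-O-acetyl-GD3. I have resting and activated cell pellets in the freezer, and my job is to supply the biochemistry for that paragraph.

CD60b fluorescence arises wherever the antibody finds a suitable glycan, whether a lipid or a protein carries it. Her increase could therefore come from either. In pre-B ALL lysates, M-T6004 and D1.1 recognize numerous proteins, including a band around 100 kDa attributed to sialylated nucleolin and another around 75 kDa. A Western is informative because protein-bound 9-O-acetyl sialic acid can last through the gel and transfer. That pattern is known mainly from one leukemia line, so I must establish what T cells do.

1. I will reserve half of each sample for lipid mass spectrometry, avoiding alkali. This determines whether her sentence about the ganglioside stands.

2. I will extract the rest in 1% Triton X-100, pH 7.4, and probe parallel strips with M-T6004, anti-nucleolin and esterase-inactive hemagglutinin-esterase Fc, which reports 9-O-acetyl sialic acid.

3. I will load Cancer antennarius lectin in buffer with 50 mM calcium chloride and release bound material with 200 mM citrate. Blotting the starting, unbound and eluted fractions will show which bands are captured. I cannot presume that all are O-acetylated.

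4. I will add sialidase to the eluate and look for loss of any 100 kDa band, with nucleolin moving to around 75 kDa. Persistent antibody binding there could be independent of sialic acid or reflect resistant residues, since Clostridium perfringens sialidase prefers α2,3 linkages and may be slowed by O-acetyl groups.

5. I will verify candidates by immunoprecipitation and M-T6004 blotting, and identify unfamiliar bands by mass spectrometry.

6. I will compare strips given active 9-O-acetylesterase, inactive enzyme or buffer. Fc probe signal lost only with active enzyme establishes O-acetylation. A separate set will show whether M-T6004 needs it.

Meanwhile, I will change the draft to say that activation increases CD60b antibody binding.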